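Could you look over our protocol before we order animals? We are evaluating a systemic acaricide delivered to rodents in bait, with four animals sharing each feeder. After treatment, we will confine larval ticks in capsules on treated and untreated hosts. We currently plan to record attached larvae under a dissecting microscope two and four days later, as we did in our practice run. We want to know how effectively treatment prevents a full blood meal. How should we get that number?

The essential change is to collect the fully fed larvae that drop from each host. The difference between your two microscope counts would tend to overstate efficacy. Many feeders escape notice, killed larvae stay fixed to the skin, and larvae that attach late or become visible mask departures. Restricting the count to engorging larvae does not help, as some shrivel in place. Unchanged counts would never justify a claim of complete control.

Here is the plan I recommend.

1. Allow about ten treated hosts and ten concurrent controls for each time point, and give each 40 larvae.
2. At infestation, move every animal into a separate wire cage above a water moat, making sure detached larvae can reach the water.
3. Begin searching that day. Continue twice daily through day 4, and beyond if live larvae are still feeding. Tally replete and flat larvae separately.
4. Average the replete counts across controls to get C and across treated hosts to get T, including zeros. Efficacy equals 100 × (C − T) / C.
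5. Keep the replete larvae, labeled by host, for about eight weeks. Apply the same formula to molted nymphs, since some larvae feed but never develop.
6. Analyze by host and report how many produced any replete larvae. With shared feeders, one animal that ate little may be the source of all survivors.
7. Assay plasma from every treated host, measuring the sulfone metabolite if your drug is fipronil. Set concentrations against replete counts to find the protective level.

Verify that all controls yield replete larvae. You will not find every larva applied, so compare the share accounted for between groups, because uneven losses can distort the estimate. Keep microscopy as supporting evidence of death during attachment.

Evidence on the size of the subtraction error is limited, so do not apply a fixed adjustment. Your own paired counts and recoveries will show it. Field efficacy will require a separate test.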